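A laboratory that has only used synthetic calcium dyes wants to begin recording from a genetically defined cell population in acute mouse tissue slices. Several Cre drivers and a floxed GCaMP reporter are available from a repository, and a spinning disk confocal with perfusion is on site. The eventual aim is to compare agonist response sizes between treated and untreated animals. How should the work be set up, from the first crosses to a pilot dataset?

I would cross one well characterised Cre driver to a GCaMP6f reporter such as Ai95D, and establish a reproducible agonist response in untreated mice before starting treatments. Allow four to six months.

1. Choose a driver with published expression in your tissue. Use an inducible CreER line if developmental expression would label unwanted cells, and GCaMP6s (Ai96) if sensitivity matters more than speed.
2. Cross heterozygous Cre mice to homozygous reporters, so about half the pups are usable, all with one reporter copy. Check which parent should carry Cre, and genotype for germline recombination.
3. Confirm specificity and coverage in two or three animals by staining for GFP and a cell marker. Even a Rosa26 reporter like Ai95D can label unevenly, so try another driver if many target cells are faint or unlabelled.
4. Cut 250 to 300 µm slices and, for brain, recover them for 30 minutes at 34 °C, then 30 at room temperature. Perfuse carbogenated saline at 2 ml/min and 32 °C. No loading is needed, but resting GCaMP is dim, so find cells with a brief test stimulus while practising.
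5. Start with a 20x objective, low 488 nm power and 100 ms exposures at 2 to 5 Hz, focusing below the damaged surface. Keep settings fixed.
6. Record two minutes of baseline, 30 to 60 seconds of agonist and a washout. Finish with a positive control, such as high potassium for excitable cells. Run a concentration series and pick a dose near the EC50, so changes in either direction show.
7. Correct motion, subtract background and extract peak ΔF/F0 and area for each cell, reporting the fraction responding separately.
8. Pilot with three or four littermates per group, interleaved and blinded, with several slices each. Treat the animal as the replicate, and use the variation to plan the full study.

Compare raw baseline brightness too, because a treatment that raises resting calcium shrinks ΔF/F0. If baselines differ, check with Fura-2 on a suitable rig or use a ratiometric reporter such as Salsa6f. Also plot each cell's peak against its baseline. Very dim cells with small responses but normal kinetics suggest weak expression, probably because autofluorescence makes up much of their F0. Check against GFP staining and report them separately.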